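Read "uncoupled" on a mutant adrenaline receptor, and you might wrongly predict no signal. Overexpressed, it can still give a substantial calcium response, probably because cells amplify the output of very few surface receptors.

"Sterilized" misleads too. Irradiated soil can harbour a few resistant bacteria, which may escape an initial test, multiply after wetting and be counted as the strain you added. Both labels hide a remainder large enough to matter.

**Exercise**

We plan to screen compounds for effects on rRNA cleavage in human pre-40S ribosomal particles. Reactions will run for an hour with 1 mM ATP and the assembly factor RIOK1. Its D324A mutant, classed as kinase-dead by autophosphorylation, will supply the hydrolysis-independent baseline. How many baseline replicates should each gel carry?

**Solution**

This baseline also takes a label for zero, although a weakened activity can satisfy an undemanding process. Nothing need multiply here, since each particle may require just one event. Cleavage supported by that event would be scored as hydrolysis-independent in every replicate.

On matured particles, D324A appears to hold ADP and a phospho-aspartate, so it probably splits ATP and fails to release the products. Its rescue of cleavage cannot show that catalysis is dispensable, and a free-phosphate assay could miss that single turnover.

Before choosing replicate numbers, incubate mutant complexes with alpha-labelled ATP and denature them to count bound ADP too. Pilot both proteins with buffer, ATP and non-hydrolysable AMP-PNP. If AMP-PNP stimulates cleavage, use it as the baseline and set replication from its scatter.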